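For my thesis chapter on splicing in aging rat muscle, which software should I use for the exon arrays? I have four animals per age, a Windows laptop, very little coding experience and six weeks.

Use Thermo Fisher's Transcriptome Analysis Console (TAC). It's free, runs on Windows without coding, and takes you from CEL files to splicing results and exon plots. Check today that it loads your files and the rat library files.

Process all arrays together with RMA and inspect the PCA. Keep genes expressed at every age compared, then start with FDR below 0.05 and a linear splicing index beyond 2 in either direction. With four animals per age, few may pass, so label any looser list exploratory.

AltAnalyze is the best free fallback and adds protein domain predictions. I'd only use R if someone can help you.

Aim for a shortlist by week two, leaving time to confirm five or so exons by RT-PCR and write.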